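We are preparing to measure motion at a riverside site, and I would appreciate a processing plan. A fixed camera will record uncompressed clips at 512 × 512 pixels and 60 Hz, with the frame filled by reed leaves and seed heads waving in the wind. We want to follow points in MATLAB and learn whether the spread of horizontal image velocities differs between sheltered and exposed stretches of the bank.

Motion in footage like this arises as wind bends solid plant parts, which carry their edges and corners with them from one frame to the next. Kanade-Lucas-Tomasi tracking follows such features well. It runs into trouble on water without distinct objects, where the usual settings give large false jumps and a strict error threshold removes most tracks. Although you will be beside a river, your frame is filled with reeds, so the usual settings should supply plenty of usable tracks.

1. Use the same camera distance and magnification at both stretches, so that velocities in pixels are comparable. Convert the clips to grayscale.

2. Run detectMinEigenFeatures on many frames throughout each clip to obtain starting points.

3. Configure PointTracker with a BlockSize of [31 31], a NumPyramidLevels of 3 and a MaxBidirectionalError of 0.25. The last setting rejects a point if tracking it forward and then back misses its starting position by more than a quarter of a pixel.

4. Track every set of points through the next 32 frames, then reinitialize at the starting frame and track through the previous 32. Arrange the valid positions chronologically.

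5. Obtain horizontal image velocity from v(t) = x(t+1) − x(t), where x is the horizontal coordinate.

6. Choose one rule for handling incomplete tracks, apply it everywhere and report it. In insect footage, retaining only complete, filtered tracks can shrink the velocity standard deviation by about a third, so readers will want to know your choice.

7. Calculate the standard deviation for each clip, and compare those values between the sheltered and exposed stretches.

The slower 129 × 129 window, single level and 8-pixel threshold used for open water are unnecessary for these plants. Analyze both stretches with the 31 × 31 window, three levels and the 0.25-pixel threshold.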